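Unaffected material in a total masks change elsewhere in it. Consider a mouse repairing a small skull hole, with a gene deleted at only some repair sites. Those sites may make much less bone, yet an X-ray total barely moves, because it also counts old bone and untouched growth. Any local effect can be swamped this way.

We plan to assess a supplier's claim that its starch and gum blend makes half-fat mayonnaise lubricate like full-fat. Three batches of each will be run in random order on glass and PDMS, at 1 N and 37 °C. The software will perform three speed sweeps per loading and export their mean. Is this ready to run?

That export lumps together stages of a process, so a difference at one stage will be scaled down. Sweep 1, where full-fat mayonnaise has its advantage, resembles the affected repair sites. Later sweeps, in which thickened products can largely catch up, resemble the unaffected bone. A gap found only in the first would appear at a third of its size, favouring the supplier.

Change the export before starting, since each sweep describes a further-worked sample. Save all three curves, and do not reject the first as running-in, which could remove the gap almost entirely. Give each sweep the same five-minute rest, average like-numbered sweeps over fresh loadings, and test the claim separately for sweeps 1, 2 and 3.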